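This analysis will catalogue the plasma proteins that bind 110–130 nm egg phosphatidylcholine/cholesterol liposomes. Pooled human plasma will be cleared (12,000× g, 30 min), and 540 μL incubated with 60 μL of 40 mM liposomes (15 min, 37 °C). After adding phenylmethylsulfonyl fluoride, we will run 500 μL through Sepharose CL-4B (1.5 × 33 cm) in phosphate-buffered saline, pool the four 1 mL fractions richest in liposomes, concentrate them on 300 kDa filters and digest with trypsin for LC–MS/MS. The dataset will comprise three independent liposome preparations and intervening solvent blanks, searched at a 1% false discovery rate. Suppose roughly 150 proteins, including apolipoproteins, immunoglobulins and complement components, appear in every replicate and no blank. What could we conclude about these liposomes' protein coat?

The question I would ask first is what else in plasma ends up in those four fractions. Your liposomes will elute at or near the void volume of CL-4B, well ahead of albumin and free IgG. However, so will chylomicrons and their larger remnants, large VLDL, extracellular vesicles and big protein complexes, possibly with the leading edge of IgM. Spinning at 12,000× g leaves most of these in suspension, and a 300 kDa filter concentrates them along with the liposomes. They carry apolipoproteins, immunoglobulins and complement, the same classes you expect in the coat.

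This background is unlikely to be negligible. You load about 2 μmol of lipid, which at a rough 10–50 g of bound protein per mole would carry 20–100 μg. The accompanying 450 μL of plasma contains around 30 mg of protein, so just 0.1% co-eluting would rival the coat, and LC–MS/MS can identify proteins from far less. Solvent blanks only reveal carryover and reagent contamination, while the false discovery rate only addresses identification. Because all three preparations meet the same plasma pool, the background will reproduce as well as the true binders do.

You could therefore conclude that about 150 proteins reproducibly elute with the liposomes, but not that they make up the coat. Some probably bind, but many would likely appear without any liposomes, and this dataset cannot tell you which. Run the same plasma with 60 μL of buffer through the whole procedure, pool the same elution volumes, and compare abundances per volume of starting plasma, without normalizing to total protein. Proteins clearly enriched with liposomes are your coat candidates. For apolipoproteins, which can both transfer to liposomes and arrive on intact lipoproteins, confirm binding by a different separation, such as affinity capture of tagged liposomes with its own plasma-only control.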